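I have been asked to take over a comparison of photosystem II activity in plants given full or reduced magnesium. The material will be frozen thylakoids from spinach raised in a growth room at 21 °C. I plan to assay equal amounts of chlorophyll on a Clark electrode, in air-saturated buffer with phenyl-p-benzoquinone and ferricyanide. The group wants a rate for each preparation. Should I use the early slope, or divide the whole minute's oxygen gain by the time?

The usual approach is to read oxygen gain in air-saturated buffer as photosystem II activity, and its flaw is that the electrode sees only production minus consumption. That matters with freeze-thawed conifer thylakoids, which can consume oxygen in the light even with acceptors present. If these were pine samples, I would purge them all with nitrogen. With other conifer or cold-stressed material, I would compare air and purged aliquots first.

My preparations, though, come from spinach grown at 21 °C. Air-saturated buffer is adequate for spinach thylakoids, and storing them in a freezer gives me no reason to change it.

That leaves an ordinary choice about reading the trace. If it stays straight for the full minute, the two calculations will agree. If it flattens, the whole-minute average will understate the starting rate. I will therefore keep the air-saturated buffer, take the slope over an early linear stretch, subtract the dark drift and divide by the amount of chlorophyll, using the same procedure for both magnesium treatments.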